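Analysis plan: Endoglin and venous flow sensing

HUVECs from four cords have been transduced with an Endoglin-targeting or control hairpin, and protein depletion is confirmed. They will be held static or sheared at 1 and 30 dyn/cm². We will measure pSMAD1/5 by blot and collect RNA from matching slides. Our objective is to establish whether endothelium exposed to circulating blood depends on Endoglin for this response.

A quick result from starved cells would wrongly label Endoglin essential and miss its later restraining effect. Available BMP9 equals serum fraction times roughly 0.5–15 ng/mL. At 0.2%, that is 1–30 pg/mL, below ALK1's half-maximal point near 50 pg/mL, so help with ligand capture can count for too much.

The primary analysis will therefore use unstarved cultures maintained in 20% serum, including static controls. For each cord and shear level, we will calculate the knockdown-to-control ratio of normalized pSMAD1/5 separately at 30 minutes and 24 hours. We anticipate ratios near one early and above one after adaptation. Only a reproducible loss of flow induction in this medium will support a physiological requirement.

A secondary arm, starved for four hours and sheared for 30 minutes in 0.2% serum, should show blunted induction. Because serum contains many factors, BMP9 add-back will test the explanation.

Late high-shear controls must be aligned, with more KLF2 and less pSMAD1/5 than low-shear controls. ID3 and EDN1 transcripts will corroborate the blots. Conclusions will cover cultured cells, since confirmation in vessels is lacking.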